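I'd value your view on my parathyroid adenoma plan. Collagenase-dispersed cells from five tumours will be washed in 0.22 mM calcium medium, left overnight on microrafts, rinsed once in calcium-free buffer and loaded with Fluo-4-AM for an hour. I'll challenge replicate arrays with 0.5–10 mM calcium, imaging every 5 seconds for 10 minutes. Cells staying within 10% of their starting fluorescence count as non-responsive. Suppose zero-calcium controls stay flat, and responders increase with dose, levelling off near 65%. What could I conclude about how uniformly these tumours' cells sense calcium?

My first thought is whether the silent cells could report a signal. Fluo-4 half-saturates near 350 nM, so a rise from roughly 100 to 300 nM about doubles its fluorescence, far beyond the 10% threshold. Normalizing to baseline cancels most loading differences, so only cells barely above background should be missed.

Could the stores run down? An hour of loading, if calcium-free, could partly drain them. But restoring millimolar calcium should drive entry and refilling within minutes, inside the ten-minute recording. Depletion would therefore tend to add responders, making it a poor explanation for a third staying flat even at 10 mM, several times the usual set point.

I also wonder about stromal, blood and damaged cells. Adenomas are predominantly parathyroid cells, so these probably inflate the silent fraction without explaining all of it.

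I would conclude that responsiveness is not uniform: about 65% respond, while the rest give no detectable signal even at plateau doses. Real differences among tumour cells are the likeliest reading, provided the split appears within individual tumours, although this would not locate the defect at the receptor. I would treat 35% as an upper estimate of the silent tumour cells, refining it with a final ionomycin pulse and PTH staining.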